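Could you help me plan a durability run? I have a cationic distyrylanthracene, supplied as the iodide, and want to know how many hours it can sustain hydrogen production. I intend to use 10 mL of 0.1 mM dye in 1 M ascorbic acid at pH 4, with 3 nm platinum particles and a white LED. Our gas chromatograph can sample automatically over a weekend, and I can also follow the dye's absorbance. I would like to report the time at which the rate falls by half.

Get the dye into its active form before starting the clock. A cationic distyrylanthracene iodide is known to remain dissolved in exactly your mixture, despite all that ascorbic acid, and to make no detectable hydrogen. With 25 mM sodium iodide it aggregates, produces hydrogen and bleaches less. If yours behaves alike, your present plan would give you no rate to follow and a fading curve for an inactive form.

1. Prepare two mixtures, each to finish at 10 mL with 0.1 mM dye, 1 M ascorbic acid at pH 4 and about 8 µM platinum. Include 250 µL of 1 M sodium iodide in one and 250 µL of water in the other.

2. Mix quickly at room temperature. Do not anneal in the hope of making sturdier particles. For the known dye, heating to 95 °C and cooling overnight costs about nine tenths of the hydrogen output.

3. Compare glow under ultraviolet light and scattering against a dye-free blank. Brighter emission with increased scattering indicates assembly.

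4. Purge with nitrogen, stir under white light at 100 mW/cm², and compare hydrogen in a short pilot. Keep the salt if it helps, and otherwise omit it. If that leaves a dim, clear sample, try hexafluorophosphate, concentrated sodium chloride or more dye, treating these as untested options for hydrogen.

5. Make three fresh replicates of the working formulation and a dark control. Hold the temperature steady and sample hourly.

6. Calculate rates from successive hydrogen amounts, correcting for withdrawn gas. Find when the rate reaches half its early steady value, or report a lower bound if it never does. Use absorbance only as supporting information, since particles scatter and settle.

Report the lifetime with its formulation, because it belongs to the whole mixture, including the platinum. Run the paired pilot first, and give the weekend slot to the preparation that is both aggregated and active.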